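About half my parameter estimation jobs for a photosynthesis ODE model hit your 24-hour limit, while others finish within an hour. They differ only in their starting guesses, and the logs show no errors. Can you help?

My best bet is that some starting guesses lead into regions where the model is very stiff, so the integrator takes tiny steps without ever failing. The other likely cause is an optimizer creeping along a flat valley with no effective stopping rule.

To tell them apart, rerun one slow start for half an hour, printing the objective, parameters and elapsed time at each iteration, with output flushing on. A few very slow iterations point to the integrator, while many quick ones with little improvement point to the optimizer.

For slow integration, use a stiff solver such as CVODES with BDF or ode15s, supply the Jacobian, and start with a relative tolerance of 1e-8 and absolute tolerances scaled to your concentrations. Cap each simulation at about 10,000 steps, including any pre-equilibration, and treat failures as rejected trial points. For creeping, fit log parameters within plausible bounds, stop when the relative objective change stays below about 1e-6, and cap iterations near 1,000.

Either way, give each start its own limit of two or three hours and save its best parameters as it goes. If several of your completed runs already reach the same best objective, and the slow ones are no better, you can reasonably abandon the stragglers and spend the time on fresh starts.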